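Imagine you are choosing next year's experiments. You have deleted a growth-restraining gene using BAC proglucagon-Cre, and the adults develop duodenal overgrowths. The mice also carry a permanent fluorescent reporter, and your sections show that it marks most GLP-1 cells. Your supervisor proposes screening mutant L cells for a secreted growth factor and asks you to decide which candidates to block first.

That whole screen assumes L cells cause the growth. Your sections show only that they are among the cells hit. This driver also reaches hormone-negative mesenchyme inside villi, appearing postnatally, and losing a tumour suppressor there can apparently produce polyps. Evidence for other kinds of gene is lacking.

Spend your first month on the lamina propria. In adult mutants and reporter controls, stain for GLP-1, vimentin and α-smooth muscle actin. Chromogranin A, HuC/D and CD45 would leave these cells nameless. Use confocal stacks to find labelled, hormone-negative spindle cells beneath the epithelium, and record the fraction of villi with labelled cores. Include the overgrowths, since deletion may expand the population.

If you find such cells, assay target expression and allele recombination in separated stroma and epithelium. Whole-tissue PCR cannot tell you where deletion happened. If both compartments express the gene, repeat the knockout with an epithelium-restricted driver. Should the overgrowths return, your screen has a basis. Should they fail to appear despite efficient deletion in L cells, look for your growth signal in the stroma.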